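A test that needs two things to happen can stay silent when only the important one does. Vaccine developers meet this when measuring mild Newcastle disease virus vectors by the damage they leave in cultured cells. Some cells become infected while looking nearly normal, so real infections go uncounted.

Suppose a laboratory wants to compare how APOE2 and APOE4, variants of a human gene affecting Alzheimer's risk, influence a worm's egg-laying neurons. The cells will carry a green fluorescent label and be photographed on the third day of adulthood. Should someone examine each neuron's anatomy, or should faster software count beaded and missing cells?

Like the vaccine test, the software needs visible wreckage as well as an affected cell. Injured neurons that remain whole would make either variant look too benign.

Choose the anatomist. With APOE4, the short stretch of axon nearest the cell body develops kinks, hooks and extra length. These resemble developmental wiring mistakes, but accumulate in adults and track egg-laying failure. Wreckage can track it too, though with unexplained irregularity. For APOE2, both measures need checking.

Sterilize the worms with the drug FUdR late in their last larval stage, since offspring hatching inside may distort the neuron. Score axon routes and wreckage separately, confirm missing cells without fluorescence, and compare each score with internal hatching in fertile siblings.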